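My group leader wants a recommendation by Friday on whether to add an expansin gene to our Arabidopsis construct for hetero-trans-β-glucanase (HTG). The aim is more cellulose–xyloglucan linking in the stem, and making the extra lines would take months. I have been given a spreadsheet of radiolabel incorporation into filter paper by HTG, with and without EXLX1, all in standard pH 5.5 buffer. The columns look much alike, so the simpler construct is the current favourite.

Dropping the gene would assume that these columns represent every condition the proteins will meet. They represent only HTG's optimum, which is exactly where EXLX1 can appear useless. Growing walls can acidify to roughly pH 4.5, where its contribution tends to be greatest, and some benefit also returns at 6–6.8. I could be discarding a useful partner because of our choice of buffer.

Before recommending anything, I need triplicates with and without EXLX1 at pH 4.5, 5.5, 6.0 and 6.8, plus our best estimate of stem wall pH. I will confirm those values with both protein stocks present, keep incorporation linear and subtract dead-enzyme backgrounds. At each pH I want the ratio of rates and also their difference, since multiplying a tiny rate yields few extra links.

A dose-dependent gain at wall pH that survives excess albumin would justify making both constructs. A flat response throughout would favour HTG alone. Even a positive answer would not establish synergy in living stems, because the support for all this is modest test-tube work. On Friday I will ask for time to run the scan.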